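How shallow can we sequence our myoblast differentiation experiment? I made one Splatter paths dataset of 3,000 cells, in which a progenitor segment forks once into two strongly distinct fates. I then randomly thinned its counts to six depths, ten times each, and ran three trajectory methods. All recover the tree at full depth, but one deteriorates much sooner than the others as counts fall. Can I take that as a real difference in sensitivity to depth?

Yes. Falling accuracy on Splatter data can mislead when bifurcations are being added, because non-adjacent segments increasingly land near each other and the data stop matching their tree. You have one fixed fork, whose three segments all meet at the same branchpoint. Only the count depth changes, so the ordinary comparison answers your question.

Score branch assignments with normalized mutual information. Score ordering along the longest true trajectory with gamma = (C − D)/(C + D), where C is the number of cell pairs placed in the correct order and D is the number reversed.

Plot both scores against depth for each method, showing the spread across your ten thinnings. Compare methods on the same thinned matrices, and record failed runs as failures. Decide what accuracy your experiment needs, then find the lowest depth at which your preferred method consistently reaches it.

Allow some margin when converting counts to sequencing reads, since reads include duplicates and your real fates may be less distinct. You can report that the third method needs deeper data under these conditions.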